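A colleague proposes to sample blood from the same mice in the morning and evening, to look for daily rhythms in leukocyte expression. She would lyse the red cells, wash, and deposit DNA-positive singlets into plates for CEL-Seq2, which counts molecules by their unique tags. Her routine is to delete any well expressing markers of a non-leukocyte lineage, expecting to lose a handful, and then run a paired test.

That deletion rule could remove a large minority of her wells, because haemoglobin transcripts can survive this preparation. She should instead average log(normalised counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt in each well, and note globin's share of molecules. If it is frequent and sizeable, she should retain identifiable leukocytes with sufficient non-globin depth. Since adjustment has no proven payoff, the paired test should run both with and without the score as a covariate. She should accept the morning-to-evening changes that survive both runs and reappear in globin-free wells.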